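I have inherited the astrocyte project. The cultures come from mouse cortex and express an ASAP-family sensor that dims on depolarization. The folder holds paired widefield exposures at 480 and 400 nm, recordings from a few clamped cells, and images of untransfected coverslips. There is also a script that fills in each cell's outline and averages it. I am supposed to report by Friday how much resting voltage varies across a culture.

What else could vary between these cells? Internal sensor could. Compartments that barely show at 480 nm may glow at 400 nm without following surface voltage. The script would make cells with more of them look more depolarized, and I would report that as electrical diversity. Calibration would absorb only the average error, and blank coverslips tell me nothing about trapped sensor.

I therefore need new regions. I will draw a thin strip along each membrane at 480 nm, inspect it at 400 nm, and cut out sections that meet puncta or lack a clear edge. Both channels get that exact strip. After dropping the first second and subtracting each background, I will divide mean F480 by mean F400. The clamped cells need redoing by this rule too, provided their optics and pH match, before I fit and invert the sigmoid.

Support for this comes from qualitative observations of rEstus in HEK293T cells, so I must look at both channels in astrocytes myself. I will also see whether thicker strips lower the ratio, and revisit my most positive cells.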